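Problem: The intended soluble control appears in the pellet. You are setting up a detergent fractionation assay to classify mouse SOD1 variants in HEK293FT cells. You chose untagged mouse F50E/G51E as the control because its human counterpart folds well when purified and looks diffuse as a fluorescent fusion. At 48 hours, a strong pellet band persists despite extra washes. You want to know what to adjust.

Replace the control before changing the washes. Untagged mouse and human F50E/G51E both become roughly as insoluble as A4V under these overexpression conditions. Diffuse human fusions do not predict detergent solubility, and mouse fusions even form inclusions. Express wild type, A4V and any proposed control individually, matching tag, dose, harvest time and detergent. Divide each pellet signal by its supernatant signal, and accept only controls that score near wild type. Likewise, never take this monomer's presence in a pellet as proof that a co-expressed variant recruited it.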